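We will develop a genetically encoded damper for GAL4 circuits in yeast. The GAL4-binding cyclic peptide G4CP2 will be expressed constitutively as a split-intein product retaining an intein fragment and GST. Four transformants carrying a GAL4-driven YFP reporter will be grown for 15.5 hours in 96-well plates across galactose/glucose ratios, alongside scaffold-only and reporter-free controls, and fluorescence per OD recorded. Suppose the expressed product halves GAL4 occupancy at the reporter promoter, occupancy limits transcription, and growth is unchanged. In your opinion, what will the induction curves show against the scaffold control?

Let's draw the chain from GAL4 occupancy to transcription to YFP per cell. We are given that occupancy halves and that it limits transcription, so YFP production should roughly halve. Growth is unchanged, which means both strains dilute YFP at the same rate. Because the damper is expressed constitutively, it is present from the start of induction, and the same factor should carry through to the 15.5-hour reading.

Now we can ask whether the galactose network would undo this. GAL4 also drives the regulators Gal3 and Gal80 and the transporter Gal2, so damping it could shift the switching threshold or the fraction of cells induced. But to erase the effect, feedback would have to restore occupancy, which we have stipulated is halved, or roughly double the activity of each bound GAL4. At high galactose, Gal80 inhibition is already largely relieved, leaving little room for that. We might see some change in shape around the transition, but the plateau should still fall.

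Next we put the background on the board. Yeast autofluorescence does not halve, so a control reading of 100 with a background of 10 becomes 55, and at weak induction the curves will appear to merge. Subtracting the reporter-free values takes care of this. The attached intein fragment and GST need not worry us either, since the assumed effect already belongs to that whole product.

So we should see both curves rise with the galactose/glucose ratio, with the G4CP2 curve at roughly half the background-corrected scaffold signal wherever the reporter is appreciably induced. They will sit together near baseline in glucose-rich wells and show their largest absolute gap at full induction. We expect mainly a vertical compression, with a lower plateau and a broadly similar midpoint, which is the behaviour we want from a damper.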